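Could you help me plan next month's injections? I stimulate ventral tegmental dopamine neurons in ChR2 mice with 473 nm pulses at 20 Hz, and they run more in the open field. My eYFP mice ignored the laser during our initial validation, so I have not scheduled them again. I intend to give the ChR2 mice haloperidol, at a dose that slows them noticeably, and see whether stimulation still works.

A hasty result could call a blocked effect haloperidol-resistant. Drugged mice may respond to visible flashes that they previously ignored, so bring back your eYFP animals to find out whether yours do.

Give both groups vehicle and haloperidol in counterbalanced order, with washout and matched light exposure. Calculate light-on minus baseline distance per minute for each session. Claim survival only if the ChR2 increase under haloperidol exceeds the eYFP increase under haloperidol, with a confidence interval for that difference above zero. If both rise and the interval is wide, the question remains open.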